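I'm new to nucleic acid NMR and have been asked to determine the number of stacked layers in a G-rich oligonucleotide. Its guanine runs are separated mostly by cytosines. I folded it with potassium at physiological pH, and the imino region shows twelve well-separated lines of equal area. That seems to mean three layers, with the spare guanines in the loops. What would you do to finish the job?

I would test for an invisible fourth layer. Paired loop cytosines exchanging protons can erase the four iminos of the quartet they cover, and chilling may not stop that motion. Take your already folded sample through several pH values from 7.2 down to 4.5, including 5.8 and 5.0, with no reannealing. Integrate the Hoogsteen iminos where they are fullest, normalize to one proton and divide by four. Accept that count at physiological pH only if the aromatic peaks show the same fold and populations throughout. How often layers hide this way is unknown, so let the titration decide.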